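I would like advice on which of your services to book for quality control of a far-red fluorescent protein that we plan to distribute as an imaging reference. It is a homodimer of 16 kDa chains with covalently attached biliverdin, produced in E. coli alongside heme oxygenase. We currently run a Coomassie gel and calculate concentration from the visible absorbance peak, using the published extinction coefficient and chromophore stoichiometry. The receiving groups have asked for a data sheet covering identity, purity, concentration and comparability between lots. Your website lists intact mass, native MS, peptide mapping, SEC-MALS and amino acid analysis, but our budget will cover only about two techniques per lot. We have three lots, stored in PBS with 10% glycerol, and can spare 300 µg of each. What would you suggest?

I would book denaturing intact mass and amino acid analysis for all three lots. Your main uncertainty is biliverdin occupancy, which cannot be taken from a published stoichiometry. Even with heme oxygenase, it can range from a minority of chains to nearly two per dimer, depending on expression level. Visible absorbance misses empty chains and Coomassie cannot distinguish them, so your current concentrations may be wrong by a different amount for each lot.

- Intact mass confirms identity, reveals truncations and resolves empty chains from those carrying biliverdin, about 583 Da heavier. Occupancy per chain, calculated from peak intensities as loaded/(empty + loaded), is useful for comparing lots, though approximate because ionisation can differ. Allow about 20 µg.
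- Amino acid analysis gives protein concentration independently of the chromophore, letting you calculate an effective extinction coefficient for each lot. Allow about 100 to 150 µg for triplicates. It also counts contaminating protein, so check gel purity first.

Glycerol and salts can interfere with amino acid analysis, so agree a buffer exchange with us beforehand. Record the absorbance spectrum of the exact solution submitted, and include a buffer blank.

On the data sheet, report observed and expected masses, purity by gel densitometry, concentration explicitly per chain or dimer, and estimated occupancy. Add your own visible to 280 nm absorbance ratio, emission spectrum and fluorescence per microgram to show comparability.

If occupancy is low, try tenfold less inducer for future lots, since strong expression probably outruns the biliverdin supply. To approach saturation, follow with a tenfold molar excess of biliverdin for 24 hours, then repurify and measure again.

Freeze the remainder of each lot in aliquots. SEC-MALS is worth adding if you suspect aggregation, native MS if recipients need the biliverdin distribution per dimer, and peptide mapping only for an unexplained mass.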